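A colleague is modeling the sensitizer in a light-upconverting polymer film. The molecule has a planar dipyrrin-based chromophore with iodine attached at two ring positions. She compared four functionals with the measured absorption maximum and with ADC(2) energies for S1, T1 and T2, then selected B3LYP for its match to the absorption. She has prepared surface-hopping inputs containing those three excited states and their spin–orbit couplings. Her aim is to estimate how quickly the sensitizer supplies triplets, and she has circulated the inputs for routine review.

Reselect the functional according to where it puts the iodine lone-pair and C–I antibonding states, and add the strongly coupled ones to the trajectories.

The present comparison probably contains only ππ* states, between which spin–orbit coupling amounts to a few wavenumbers. Lone-pair (nπ*) states can couple to them by hundreds to over a thousand, enough to matter from 2 eV above S1. Because they move charge from iodine to the ring, B3LYP tends to underestimate them by upwards of 1 eV. Omitting them loses their contribution, while including them at half the proper gap exaggerates the mixing about fourfold.

First, enlarge the ground-state-geometry ADC(2) calculation to roughly ten states of each spin, and further if needed to capture nπ* states on both iodines and the first πσ* and nσ* states.

Second, rerun the functionals with that calculation's triple-zeta basis and iodine pseudopotential. Include hybrids with about half exact exchange, such as BHLYP and M06-2X. If production will use Tamm–Dancoff, use it here.

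Third, align the results by orbital character and record energies, order, couplings and Λ = Σ c_ia² ∫|φ_i||φ_a| dr. This weights each occupied–virtual overlap by its squared normalized amplitude. A value near 0.2 and an almost degenerate singlet–triplet pair support an nπ* assignment.

Fourth, eliminate functionals with severely low nπ* or σ* energies before ranking the others across singlets and triplets. An S1 around 0.4 eV too high, or somewhat more, is an acceptable price. B3LYP can still supply the absorption figure.

Fifth, set the number of propagated states from this record so that the strong partners are covered.

Finally, scan energies and couplings toward the excited-state minimum, ideally against ADC(2), and test out-of-plane bending, which lends the low states iodine character.

Experience with this approach is limited to closely related dyes. A second functional in the dynamics would reveal how sensitive the rate is, and the relevant states need reassessing if the film twists the chromophore.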